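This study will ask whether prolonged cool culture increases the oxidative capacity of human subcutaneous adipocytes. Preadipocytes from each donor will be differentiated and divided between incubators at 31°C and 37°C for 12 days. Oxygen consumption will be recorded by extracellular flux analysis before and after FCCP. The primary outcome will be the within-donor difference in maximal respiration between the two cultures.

Both cultures from each donor will be assayed together at 31°C and, on a parallel plate, at 37°C. In adipocytes derived from mouse mesenchymal stem cells, cool adaptation produces a higher maximum that is visible at 31°C and absent at 37°C, although basal respiration is about 2.5-fold higher at both. Whether human cells behave this way is an open question, so equal maxima at 37°C alone will not count as evidence of unchanged capacity.

FCCP will be titrated for each culture at each assay temperature. Maximal respiration will be the peak uncoupled rate less the rate remaining after rotenone and antimycin. Paired differences will be estimated separately for each assay temperature and then compared. Interpretation will allow for the possibility that acute cooling of the controls widens the difference at 31°C.

If titration uncovers at 37°C a gap otherwise seen only at 31°C, the FCCP dose will be revised. If the two temperatures agree, later work will use one. If the gap is confined to 31°C, both will be retained and each maximum reported with its assay temperature.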